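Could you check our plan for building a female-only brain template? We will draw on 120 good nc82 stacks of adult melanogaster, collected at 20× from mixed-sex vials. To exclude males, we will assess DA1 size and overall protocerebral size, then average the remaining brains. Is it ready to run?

Not with one size standing for so many different regions. A local difference fades when counted with unaffected bulk. Trypanosome parasites offer a parallel: newly made, isotope-labelled fatty acids go undetected, probably because they join a much larger unlabelled pool.

Your bulk is the protocerebrum, most of which differs little by sex. DA1 would be doing nearly all the work, and some males would slip into your template.

Screen instead for the male's thick arch above the central complex, broad ring around the mushroom body peduncle and enlarged lateral junction. These outrank the glomeruli, and the pars intercerebralis region adds another cue. Together they permit essentially perfect sexing by eye before any registration. Practise on depth-matched slices of known sex, pass a blind test on new brains, and then sort your collection.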